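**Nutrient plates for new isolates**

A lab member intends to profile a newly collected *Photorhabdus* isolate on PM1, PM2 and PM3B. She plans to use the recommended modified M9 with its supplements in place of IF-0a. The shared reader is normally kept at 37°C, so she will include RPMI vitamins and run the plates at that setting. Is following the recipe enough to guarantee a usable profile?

The 37°C setting is the first thing to change, because most *Photorhabdus* cannot grow above 34°C. Even *P. asymbiotica* uses few substrates at 37°C with vitamins. The recipe works at 28°C for *P. luminescens* TT01 and *P. asymbiotica* ATCC43949, which makes it the first thing to try on a new isolate, though no guarantee.

1. Book the reader at 28°C, so that heat does not create negatives. Reserve 1× RPMI vitamin mix for deliberate 37°C work.

2. Mix 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, with 1× Dye A. Copy the recipe whole. The poor respiration of *Photorhabdus* in IF-0a could reflect inhibition or a missing requirement, and the recipe changes several things together.

3. Supplement PM1 and PM2 with 0.05% w/v Casamino Acids. These probably provide nitrogen, as the organism does not use inorganic nitrogen in these assays. Pilot the level, since another version specifies 0.5% casein.

4. Give PM3B 20 mM D-mannose instead, because its wells supply the nitrogen and the cells need carbon.

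5. Take cells from LB agar after 48 hours at 28°C, suspend to 85% transmittance and dilute 1:100 in the matching mix. This keeps the inoculum consistent.

6. Test the isolate in both IF-0a and M9 on a plain plate, holding dye, density, 20 mM mannose and 0.05% Casamino Acids constant. Mannose-free blanks reveal color due to the supplement's carbon.

7. Read that test before opening PM plates. Color in M9 only shows that the base fluid matters. Similar strong color in both validates supplemented IF-0a for mannose, leaving weaker substrates and nitrogen plates to check. If both fail, examine inoculum, viability and mannose use.

8. Once M9 gives clear color above its blank, load 100 µL per well and read for 48 hours.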